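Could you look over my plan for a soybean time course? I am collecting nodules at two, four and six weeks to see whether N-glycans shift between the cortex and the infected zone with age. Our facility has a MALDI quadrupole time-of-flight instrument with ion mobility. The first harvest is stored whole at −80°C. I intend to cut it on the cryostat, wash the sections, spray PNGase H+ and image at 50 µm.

Change the preparation before you cut anything. Unfixed cryosections can give no identifiable N-glycans, probably because the glycoproteins wash off or their glycans stay inaccessible. Ion mobility cannot recover molecules that were never released.

Your stored nodules are still usable. Fix every harvest for 24 hours in 10% formalin, rinse, dehydrate through ethanol, clear in xylene and embed in paraffin. Mount 7 µm sections of all three ages on one conductive slide.

After baking, dewaxing and rehydrating, steam for 30 minutes in citraconic buffer near pH 3. Move the slide straight to a desiccator without exchanging into water, since PNGase H+ works best around pH 2.6. Spray the enzyme at about 100 U/mL, digest for two hours in a humid chamber at 37°C, apply CHCA and acquire in positive mode.

The evidence is thin and labs report mixed results, so try one section on your instrument first. Look for xylosylated and core-fucosylated glycans confined to the tissue. If almost none appear, review fixation, retrieval and acidity before retuning the source.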